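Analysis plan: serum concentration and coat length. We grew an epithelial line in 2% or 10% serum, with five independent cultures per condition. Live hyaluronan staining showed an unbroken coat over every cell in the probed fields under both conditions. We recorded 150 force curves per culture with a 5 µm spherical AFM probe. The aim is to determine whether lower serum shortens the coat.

The natural first choice is to fit the brush model to all curves and average within each culture. That choice fails on partly bare surfaces, such as excised arteries, where uncoated sites return a false short length and a high modulus and must be separated out first. Here, staining shows a continuous coat wherever we probed, in both conditions. We will therefore pool as usual.

We will fit the region near maximum load with F = (16/9)E√R δ^(3/2), where R is probe radius and δ is indentation, to obtain cell modulus E and contact position Z₀. Separation will be h = Z₀ − Z + d + δ, with deflection d and piezo position Z increasing toward the sample. Fitting F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9 will give length L and grafting density N.

Each culture will contribute one geometric mean length. We will compare the conditions on a logarithmic scale, treating cultures as replicates, and report the length ratio with its confidence interval.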